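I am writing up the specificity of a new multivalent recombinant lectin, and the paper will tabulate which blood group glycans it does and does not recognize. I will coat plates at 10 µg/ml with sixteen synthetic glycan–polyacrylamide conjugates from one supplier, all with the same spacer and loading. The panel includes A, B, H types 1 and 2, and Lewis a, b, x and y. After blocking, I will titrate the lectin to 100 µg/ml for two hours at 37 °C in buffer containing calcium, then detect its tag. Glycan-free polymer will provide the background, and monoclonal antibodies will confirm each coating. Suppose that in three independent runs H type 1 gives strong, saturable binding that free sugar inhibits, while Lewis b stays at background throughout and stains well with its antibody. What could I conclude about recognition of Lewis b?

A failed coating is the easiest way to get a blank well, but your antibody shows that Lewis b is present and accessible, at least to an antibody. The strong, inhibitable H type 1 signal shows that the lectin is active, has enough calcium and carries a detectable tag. Neither control shows that this lectin can reach Lewis b as the polymer displays it. An antibody may approach from another side or tolerate different spacing, and a linker that suits H type 1 need not suit a more branched sugar. Since every well uses the same carrier, failure to recognize the glycan and failure to bind this conjugate would look identical in all three runs.

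That leaves the question open without telling us how likely a false negative is. Experimental results show that it can happen: a glycan may be blank on polyacrylamide and bind on albumin, and weak binding sometimes appears only in the cold. The carrier evidence is sparse and the cause uncertain.

I would coat Lewis b and H type 1 as human serum albumin conjugates at 10 µg/ml beside the polymers, with verified coating and each bare carrier as background, and titrate at both 4 °C and 37 °C. A specific signal on either carrier counts as binding, while failure throughout supports “no detectable binding.” For now, Lewis b recognition is unresolved, and the same treatment is due to the panel's other negatives.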